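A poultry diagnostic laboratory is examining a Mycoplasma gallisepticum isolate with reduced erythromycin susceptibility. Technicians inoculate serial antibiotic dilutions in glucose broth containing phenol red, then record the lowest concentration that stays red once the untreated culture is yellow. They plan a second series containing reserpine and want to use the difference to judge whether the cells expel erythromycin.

A well turns yellow after enough acid accumulates. As an approximation, suppose this happens when an inoculum N₀, growing at rate r, reaches a density N. The turning time is then t = ln(N/N₀)/r.

A well is scored as inhibited whenever t exceeds the reading time. Anything that reduces r lengthens t, so direct slowing by reserpine and greater erythromycin retention can both lower the recorded MIC. To separate them, we must require that r with reserpine alone equals r with solvent alone.

Borrowing a dose cannot guarantee this. The 20 µg/mL customary for M. hominis inhibits M. hyopneumoniae, where limited evidence favors 5 µg/mL. Neither establishes what a poultry isolate tolerates.

The procedure follows from that requirement. Set up antibiotic-free, solvent-matched cultures at 0, 5, 10 and 20 µg/mL. Select the largest dose that leaves t unchanged, extending downward if all cause delay. Because color is indirect, verify that four days of daily colony counts also coincide.

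At that dose, compute F = MIC without reserpine / MIC with reserpine. A consistent F of four or greater points toward efflux. An F of one cannot exclude it, because a tolerated dose may leave pumps partly active.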